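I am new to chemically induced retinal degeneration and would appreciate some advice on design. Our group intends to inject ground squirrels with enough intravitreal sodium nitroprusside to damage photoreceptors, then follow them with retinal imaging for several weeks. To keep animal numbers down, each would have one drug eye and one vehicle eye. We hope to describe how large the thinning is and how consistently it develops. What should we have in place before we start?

Above all, arrange baseline scans and a separate group that never receives nitroprusside. The drug can cause degeneration in the eye opposite the injection, sometimes just as severe. Comparing sides could make a strong response look weak or absent, distorting both answers you want.

Allocate animals at random to drug plus vehicle or to vehicle on both sides, keeping age and season comparable. Allow for some nonresponders.

Collect optical coherence tomography volumes from all eyes before dosing and after 1, 3, 7, 14, and 21 days. Use the last two visits for thinning, once the initial distortion has resolved, and sample several aligned locations.

Express each eye's loss as (baseline − follow-up)/baseline. Your effect estimate is the drug eyes' mean loss less the control animals' mean loss, with sample size counted in animals. Make a second estimate for the treated animals' vehicle eyes. For consistency, report the number of eyes with lesions under masked grading.

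Support for this opposite-eye effect is still limited, and that second estimate lets you check it yourself.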